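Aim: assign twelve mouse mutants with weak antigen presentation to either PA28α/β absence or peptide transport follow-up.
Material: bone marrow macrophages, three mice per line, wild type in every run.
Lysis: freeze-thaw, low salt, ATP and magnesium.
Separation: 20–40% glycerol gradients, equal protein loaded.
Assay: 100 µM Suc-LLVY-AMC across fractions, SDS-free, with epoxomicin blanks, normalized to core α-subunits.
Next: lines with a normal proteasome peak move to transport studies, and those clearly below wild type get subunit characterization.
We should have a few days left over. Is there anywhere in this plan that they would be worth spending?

The sorting depends on a macrophage without PA28α/β giving a smaller activity peak than wild type. Low salt helps preserve PA28 binding, and omitting SDS avoids artificially opening latent cores, so both choices favor seeing a difference. Epoxomicin blanks account for other proteases, while normalization to α-subunits accounts for proteasome abundance.

But what produces the wild-type peak? With ATP and magnesium present, 26S proteasomes remain assembled, and their 19S caps open the core to Suc-LLVY-AMC without any help from PA28. That activity would persist in a PA28-deficient line and could dominate the signal.

Does wild type even retain its PA28 contribution through the separation? The association is reversible, and a long spin through glycerol carries cores away from any activator that falls off. Low salt reduces that risk without eliminating it. Wild type and mutant could therefore differ in the cell yet reach the assay as much the same enzyme, though results differ between labs on how well this substrate reveals a missing subunit. A line lacking PA28 would look normal and be sent to transport studies, and three mice per line would merely reproduce the mistake.

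A low peak is ambiguous too. Altered 19S assembly or a different complement of catalytic subunits could reduce activity per core. Subunit characterization would eventually resolve those cases, so the more costly error lies in the normal branch, where nobody would look at PA28 again.

Would a known PA28 knockout on the gradient help? It would show whether the assay discriminates, but it requires another mouse line and might only confirm that a different readout is needed. Absence of a protein can be measured directly in material already being prepared.

Spend the spare days immunoblotting unfractionated lysates from all twelve lines for PA28α and PA28β, beside wild type and with a loading control. Send lines with either subunit missing or strongly reduced to PA28 follow-up, whatever their peak looks like. Lines with both subunits and a normal peak can move to transport, while those with both subunits and a low peak should get the broader subunit characterization.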